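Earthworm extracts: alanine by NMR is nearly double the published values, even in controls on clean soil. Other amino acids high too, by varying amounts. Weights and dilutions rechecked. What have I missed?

My best bet is that proteolysis is continuing during preparation. Earthworms are rich in proteases, which release amino acids in differing amounts whenever tissue thaws or sits in water. They can also survive freeze-drying and resume work in the NMR buffer. Rerun a fresh extract after several hours at room temperature: rising leucine, valine and phenylalanine would confirm it. A stable extract could still have been digested earlier, so also compare your method with a quenched extraction of the same powder.

For that, snap-freeze the worms, grind them frozen and add cold methanol and chloroform before any thawing. If the final extract still drifts, heat it briefly to about 95 °C or use a rinsed 3 kDa filter.

The next candidate is stress before freezing. Oxygen-starved worms accumulate alanine, usually with succinate and lactate, so if those are high, depurate on damp rather than flooded paper and freeze promptly.

Also check your reference. TSP bound to protein, or incompletely relaxed, inflates everything by a similar factor, so it could contribute but wouldn't explain the uneven pattern alone. Look for a broad reference peak, and try a 30 second delay and an alanine spike.

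Even with sharp lines, macromolecules surviving solvent extraction may add broad background that inflates integrals, especially weak ones. To see whether yours do, overlay spectra at 1 to 5 ppm. If the baselines are raised or fan apart, compare integrals with a filtered aliquot.

If all that passes, check that the published values match your species, extraction and wet or dry weight basis. Twofold differences between studies can be real.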